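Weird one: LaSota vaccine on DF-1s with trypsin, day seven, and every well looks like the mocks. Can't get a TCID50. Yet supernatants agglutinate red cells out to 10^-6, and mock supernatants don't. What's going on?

Most likely the virus is growing without visible cytopathic effect (CPE), as LaSota can in DF-1 cells. Assuming 10^-6 is the inoculum dilution, carryover can't explain it, since the vaccine's own hemagglutinin should dilute out by about 10^-3.

You can get your TCID50 by scoring hemagglutination instead. Mix 50 µL from each well with 50 µL of 0.5% chicken red cells in a V-bottom plate, read at about 30 minutes, and apply Reed-Muench or Spearman-Karber to the positives and negatives. Read promptly, because neuraminidase can release the cells. If 10^-6 was your last dilution, repeat out to 10^-10.

For visible CPE, switch to adherent Vero cells in serum-free VP-SFM with glutamine and 1 µg/mL TPCK trypsin, mocks included. On days four and seven, score aggregates of rounded cells or monolayer disruption. Visibility varies with construct and medium, so check your first plate against hemagglutination.

If you stay with DF-1s, weak trypsin activity could also be limiting the damage. Wash off serum before infection, use serum-free medium, and add fresh TPCK trypsin at the highest level the mocks tolerate, testing roughly 0.25 to 1 µg/mL. Alternatively, if the mocks look ragged by day seven, they may be masking subtle changes, so reduce the trypsin and read on day four or five.

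To confirm growth, compare day zero and final supernatants, or fix your existing plate and stain for NDV nucleoprotein. Staining also makes a good fallback readout, as it catches weakly infected wells. Report the cells and readout with your titer, and expect a lower figure than the label's egg-based EID50.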